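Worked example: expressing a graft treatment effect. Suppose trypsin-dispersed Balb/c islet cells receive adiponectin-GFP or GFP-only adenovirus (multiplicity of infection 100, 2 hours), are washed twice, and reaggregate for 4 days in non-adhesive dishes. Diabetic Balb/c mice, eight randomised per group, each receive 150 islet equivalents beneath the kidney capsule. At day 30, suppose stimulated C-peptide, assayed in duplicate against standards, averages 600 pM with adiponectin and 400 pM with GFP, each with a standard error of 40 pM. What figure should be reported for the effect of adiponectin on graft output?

Report that adiponectin increased stimulated C-peptide by 200 pM, or 50%, relative to GFP-only grafts at day 30, with a 95% confidence interval of approximately 80 to 320 pM.

The difference is 600 − 400 = 200 pM, and 200/400 gives the percentage. Because the groups are independent, the standard error of the difference is √(40² + 40²), or about 57 pM. With eight mice per group there are 14 degrees of freedom, so multiplying by a t value of 2.14 gives a margin of about 120 pM. Duplicate assays improve each measurement but do not increase the number of animals.

Adenoviral infection and forced expression can stress islet cells, and might lower output in both groups. To create this difference artificially, however, that burden would have to fall more heavily on the controls. Both groups receive the same viral dose and exposure, express GFP, and undergo the same washing and reaggregation. The GFP group therefore already accounts for the procedure, and the 50% increase needs no correction.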